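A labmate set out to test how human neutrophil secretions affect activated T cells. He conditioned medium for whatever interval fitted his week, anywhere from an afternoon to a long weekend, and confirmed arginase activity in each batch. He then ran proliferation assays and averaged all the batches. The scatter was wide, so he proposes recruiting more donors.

More donors will not fix an average that mixes opposite effects. Neutrophils shed a small stimulator almost immediately, so batches collected within 24 hours can raise proliferation severalfold. Arginase generally wins only after some 48 to 72 hours of conditioning, and only with enough cells. His enzyme check cannot separate these batches, since it measures catalytic capacity and says little about the arginine remaining.

He should first replot his results by conditioning time and density, dividing each by the matching donor's activated medium control. Next, he should split single neutrophil preparations across 0.5, 24, 48 and 72 hours at 0.25 to 5 million/ml. Each condition needs a partner containing 1 mM nor-NOHA throughout, plus controls for inhibitor alone and arginine-free medium. Arginine should be measured at transfer and at the end. The blocked cultures reveal the stimulation, and their distance from the unblocked cultures reveals arginase's contribution.

The expected crossover comes from a narrow evidence base, so he should locate his own, fix his harvest times, and only then recruit.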